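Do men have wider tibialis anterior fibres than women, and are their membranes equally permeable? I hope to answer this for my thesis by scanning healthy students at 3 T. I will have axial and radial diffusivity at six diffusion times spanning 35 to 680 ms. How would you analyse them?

Axial diffusivity differs between sexes, so using it as free diffusivity (D0) in the random permeable barrier model may bias your groups unequally. Overshooting D0 makes fibres seem thinner and leakier, and undershooting makes them seem thicker and tighter. Plausible numbers prove nothing. Estimate D0 from regional radial fits with everything free, then rerun with D0 at axial diffusivity, at the estimated proportion of it, and below that. Skip permeability, which these fits cannot recover reliably. Report a sex difference, with its sensitivity to D0, only when every run, free fits included, points the same way.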